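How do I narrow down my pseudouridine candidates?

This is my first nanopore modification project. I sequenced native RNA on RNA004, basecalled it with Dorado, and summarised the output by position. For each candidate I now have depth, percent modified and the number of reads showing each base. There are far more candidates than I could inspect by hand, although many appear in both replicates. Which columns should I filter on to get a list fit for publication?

**Best answer**

Base your filter on Dorado's percent modified, corrected for background, and leave the C column out of the score. Older workflows confirmed pseudouridine through U-to-C errors, but those belonged to RNA002. On your chemistry they are often so rare that even a 10% mismatch threshold can remove completely modified sites. Adding Cs to the numerator is also unsafe, because it lets in SNPs and alignment mistakes.

For the correction, put unmodified in vitro transcribed RNA through the same model and thresholds, then calculate:

score = modified reads / valid reads − control false-positive rate for the centred 9-mer

Valid reads match the reference and are classified as either modified or canonical. Drop genomic variants, require 20 valid reads, and sort the sites scoring at least 20%. Without the control, describe them as provisional.

Your replicates can share systematic errors, so save "high confidence" for sites backed by another technique in the same cell type. Not every lab sees the same behaviour, so try matched oligos with and without the modification for the sites your paper depends on.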